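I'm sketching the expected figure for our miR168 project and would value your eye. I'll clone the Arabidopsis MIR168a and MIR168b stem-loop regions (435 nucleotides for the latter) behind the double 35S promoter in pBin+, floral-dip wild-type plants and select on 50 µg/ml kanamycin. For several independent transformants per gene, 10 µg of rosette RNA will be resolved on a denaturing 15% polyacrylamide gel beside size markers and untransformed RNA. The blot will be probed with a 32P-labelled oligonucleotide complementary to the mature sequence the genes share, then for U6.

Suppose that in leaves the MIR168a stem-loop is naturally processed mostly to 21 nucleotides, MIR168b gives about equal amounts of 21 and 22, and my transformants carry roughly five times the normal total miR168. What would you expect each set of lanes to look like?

My first sketch would have a modest, mainly 21-nucleotide signal in the untransformed lane, a much stronger 21-nucleotide band in the MIR168a lines, and a strong 21/22 doublet in the MIR168b lines. The probe will detect both lengths, and a well-run 15% gel can separate them.

What might blur that? The probe also sees endogenous miR168, so I wonder whether the background could hide the difference. At five times the normal total, though, roughly four parts come from the transgene and one from the native genes. Even if that one part were entirely 21 nucleotides, the MIR168b lanes would have three parts 21 to two parts 22. That's still an obvious doublet. In the MIR168a lanes, native 22-mer would be a small fraction of the signal.

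Would the constructs be cut differently from the native transcripts? Product length is set mainly by the fold of the stem-loop, which you're keeping, and a fivefold increase is unlikely to overwhelm processing.

So I'd keep the sketch. Draw the untransformed lane with a weak 21 band and a fainter 22 band. Give the MIR168a lanes a dominant 21 band with little above it, and the MIR168b lanes two strong bands of similar intensity, the lower perhaps slightly darker. Total signal will vary between transformants around fivefold over the control, while the pattern stays consistent for each construct and U6 stays even.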